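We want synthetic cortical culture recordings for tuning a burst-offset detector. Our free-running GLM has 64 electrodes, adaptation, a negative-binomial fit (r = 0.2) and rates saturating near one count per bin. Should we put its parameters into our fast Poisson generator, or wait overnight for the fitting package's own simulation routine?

Those routes send different amounts of noise around the same feedback loop. When a loop is already running flat out, extra input barely registers, but an interruption can stall it. Noise can then govern how long each episode lasts.

At your peak rate, the fitted model leaves 70% of bins empty, against 37% for Poisson. The fast route would give you unusually smooth, persistent bursts, and a detector tuned on those might cut real ones short.

The overdispersion is probably chiefly stopping bursts, so without it they keep coming but run long. They become very rare only if you also refit under Poisson. Take the overnight route, confirming that it samples negative-binomial counts with r = 0.2. An exact equivalent is Poisson(gλ), with g drawn independently from Gamma(shape 0.2, scale 5) per electrode and bin. Check simulated durations against real ones before tuning.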